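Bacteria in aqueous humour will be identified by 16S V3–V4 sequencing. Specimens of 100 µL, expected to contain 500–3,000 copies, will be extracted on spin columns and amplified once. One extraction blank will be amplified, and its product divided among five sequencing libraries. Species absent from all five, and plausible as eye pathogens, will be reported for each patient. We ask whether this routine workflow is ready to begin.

Review: The control is replicated after the step at which chance acts. Whenever a very dilute mixture is portioned out, the pipette decides which rare components go where, and copies made afterward merely repeat that outcome.

These five libraries all descend from one PCR. They will agree almost perfectly, making the background look fully known, while each patient's PCR receives its own selection of reagent DNA. Patients will be assigned bacteria that were never in their eyes. The plausibility test won't help, since skin organisms are both common contaminants and common causes of eye infection.

The plan needs revision. Most contaminant species are present at no more than about one copy per PCR, so their absence from a blank says little about the next tube. Divide the blank into five before amplification, and establish whether the replicates share a dominant contaminant. If they do, compare each species with that contaminant in the same specimen. Accept it if more abundant, omit it if under a fifth as abundant, and otherwise label it likely only if all blanks lack it. Recheck the cutoff with each reagent lot. If the replicates share no dominant contaminant, budget for replicate PCRs of every specimen, and report only species that recur and that the controls leave unexplained.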